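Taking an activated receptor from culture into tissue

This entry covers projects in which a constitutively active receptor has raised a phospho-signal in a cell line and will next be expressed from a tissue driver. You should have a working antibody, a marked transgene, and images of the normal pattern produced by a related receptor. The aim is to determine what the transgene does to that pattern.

1. Write down every partner the receptors share. Those left at native levels may be soaked up by the transgene's product.

2. Predict both terms in this sum: total signal = remaining native signal + direct output. This matters most, because unstimulated cultures report little beyond the second term. Expect a net fall when a partner is limiting and a preferred substrate blocks direct output.

3. Image normally bright and normally dim regions, since they expose loss and gain respectively. Validate staining outside the driver's domain, and use knockdown of the related receptor as a benchmark.

4. Supply extra partner, both alone and with the transgene. Relief of suppression suggests sequestration, although enhanced transgene activity remains possible.

5. Knock down the preferred substrate with and without the transgene to uncover hidden output. Then remove the related receptor as well, because direct output should persist.

6. Stain mutants lacking the receptor you overexpressed, since overexpression can create competition that never normally occurs.

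7. Reassess at each developmental stage, as the balance may shift.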